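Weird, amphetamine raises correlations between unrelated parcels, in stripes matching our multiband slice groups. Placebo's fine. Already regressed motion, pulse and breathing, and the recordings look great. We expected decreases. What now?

My best bet is signal shared between simultaneously excited slices, through leakage in the multiband reconstruction. Amphetamine can change breathing, pulsation and small movements such as jaw clenching, worsening the match to the calibration scan. Good recordings don't exclude this, because standard regressors can miss spatially structured artefacts, which can make decreases look like increases.

Confirm it in the raw data, before realignment or slice timing correction. Build a slice-by-slice correlation matrix and compare slices acquired together with slices one position off that spacing. Calculate the excess for each run, then see whether it tracks drug, movement or breathing. Stripes that begin abruptly after a movement suggest calibration mismatch. If they extend into background air, ask your physicist to check for spikes or interference, especially from equipment used only on drug days.

Then try MARSS, which estimates and removes the signal shared within slice groups. Apply it to unprocessed drug and placebo runs alike, and check that your physiological regressors use the correct multiband slice times. If you saved k-space data, reconstructing with split slice-GRAPPA (LeakBlock) is also worthwhile if it was off.

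Also run spatial ICA on every run, and regress striped and other noise components together with your existing regressors. ICA can remove neural signal too, so report results with and without it. If the direction flips, substitute phase-randomised copies of the ICA regressors. If those flip it too, suspect signal loss from regressor count alone.

If stripes persist, exclude or model connections between parcels sharing a slice group in each person's native space, and use a lower multiband factor for remaining participants. Judge the fix by whether the stripes disappear, and only then look for your predicted decreases.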